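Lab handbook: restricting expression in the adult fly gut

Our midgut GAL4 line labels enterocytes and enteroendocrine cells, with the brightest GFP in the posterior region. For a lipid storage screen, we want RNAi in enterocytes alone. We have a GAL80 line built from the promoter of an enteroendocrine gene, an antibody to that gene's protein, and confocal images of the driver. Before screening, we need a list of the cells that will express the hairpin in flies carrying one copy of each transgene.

1. Record driver brightness and antibody staining for each cell group. Simply deleting all stained cells from the list can overstate repression, because GAL80 must bind GAL4 and may be outnumbered.
2. Pencil in loss for stained, moderately driven cells and retention for unstained cells. Flag the brightest posterior cells as possible escapers. A promoter's reported GAL4 pattern is a poor guide, since amplification reveals activity too weak to supply enough GAL80.
3. Image GFP with the screen's exact driver, GAL80 insertion and copy number, beside siblings without GAL80. This step matters most, because repression varies with the pairing and cell type.
4. Co-stain for Prospero, so that enteroendocrine cells can be identified whether or not they are green. Score each region separately, since a gut-wide count can hide a few survivors.
5. If unwanted cells remain, add a second GAL80 copy or another GAL80 specific to them, and image again to confirm the loss.
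6. Interpret hits using the observed list, because any cell retaining GFP could contribute to the phenotype.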